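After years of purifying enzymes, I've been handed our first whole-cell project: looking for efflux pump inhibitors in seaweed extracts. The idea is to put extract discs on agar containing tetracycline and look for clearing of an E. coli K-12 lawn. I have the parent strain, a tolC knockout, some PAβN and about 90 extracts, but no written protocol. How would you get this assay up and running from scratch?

Start by finding the tetracycline level and proving the assay with PAβN. Measure both strains' MICs on Mueller-Hinton agar, expecting roughly 1 to 2 µg/mL for the parent and severalfold less for the knockout. Check that neither carries a tetracycline marker.

Pour plates at zero, a quarter and half the parent's MIC, swab with a 0.5 McFarland suspension, and add discs carrying solvent or 25 to 100 µg PAβN. After 18 hours at 37 °C, choose the level giving a full lawn and the clearest enhancement. PAβN can be weak with tetracycline, so try erythromycin if nothing shows.

Screen dried discs of about 1 mg extract in duplicate, with and without antibiotic. Confirm antibiotic-dependent zones by broth checkerboard, where efflux inhibition should largely vanish in the knockout, then exclude membrane permeabilization.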